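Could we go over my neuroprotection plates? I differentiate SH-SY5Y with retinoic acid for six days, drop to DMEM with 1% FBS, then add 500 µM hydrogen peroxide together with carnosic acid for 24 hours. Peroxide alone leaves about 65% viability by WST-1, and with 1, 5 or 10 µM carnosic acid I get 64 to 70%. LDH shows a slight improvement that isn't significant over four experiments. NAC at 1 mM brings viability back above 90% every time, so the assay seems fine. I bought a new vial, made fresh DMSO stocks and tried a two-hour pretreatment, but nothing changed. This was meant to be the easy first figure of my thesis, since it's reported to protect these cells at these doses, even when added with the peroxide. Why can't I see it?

My best bet is the treatment medium. DMEM with 1% FBS can hide carnosic acid protection that appears in Neurobasal with antioxidant-free B27, even without pretreatment. The reason is uncertain, but many DMEM formulations contain 1 mM pyruvate, which destroys peroxide within minutes, so the hit may be over before carnosic acid can act. Carnosic acid also oxidises readily in DMEM. NAC can consume peroxide directly and protects in both media, so its rescue doesn't clear yours. Check your formulation against what the papers used during treatment, especially those reporting protection with co-addition.

Next time, differentiate as usual and, one day before treatment, switch to three media side by side: your current one, pyruvate-free DMEM with 1% FBS, and serum-free, phenol red-free Neurobasal-A with 0.4% antioxidant-free B27 (standard B27 contains catalase and vitamin E). If you can only add one, choose Neurobasal. Titrate fresh peroxide from 50 to 600 µM in each, added together with vehicle, 1, 5 or 10 µM carnosic acid, or NAC. Compare percent protection where viability is about 50%, since the cells will probably be more sensitive in the new media, and heavier injury leaves more room for rescue. If protection is clearly greater in one, use that for your figure and report the medium dependence.

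Your window is also narrow. With 35% loss, preventing a quarter of the damage gains only nine points, and retinoic acid tends to make these cells more resistant. Include compound-only wells in each medium to catch toxicity at 10 µM, and change the medium before WST-1, because antioxidants can reduce the dye.

If Neurobasal doesn't help, look at timing. Carnosic acid acts largely through Nrf2, and two hours is short for making protective enzymes and glutathione. Try a 16 to 24 hour pretreatment, adding fresh compound from a single-use aliquot with the peroxide. If only that arm works, the cells needed longer.

If everything stays flat, measure HO-1 or NQO1 after overnight treatment, alongside 2 to 5 µM sulforaphane. Induction by sulforaphane alone points to carnosic acid being lost in the medium. If both induce, try undifferentiated cells or 6-hydroxydopamine as the insult rather than a fifth repeat.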